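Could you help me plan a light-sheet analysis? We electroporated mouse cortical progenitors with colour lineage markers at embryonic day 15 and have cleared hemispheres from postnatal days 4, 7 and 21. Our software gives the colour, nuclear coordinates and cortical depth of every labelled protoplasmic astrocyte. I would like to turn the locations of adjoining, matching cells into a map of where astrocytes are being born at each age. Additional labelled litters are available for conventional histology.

Such maps usually treat every adjoining pair as a recent birth, which would show plenty of production at P21, when hardly any remains. Older sisters move apart less, and some apparently stall side by side. Expect these doublets to hold around 20% of labelled astrocytes at all three ages.

The essential change is to build your birth map from EdU in the additional litters. Here is how I would proceed.

1. Assign sisters using colour combinations with a frequency under 2% and distances under 600 µm. Adjust that distance to the spread of your rarest colours.
2. Call sisters a doublet when their 3D spacing is below the mean nuclear diameter. This is normally about 6 µm, but measure it yourself because clearing can change tissue size.
3. Compute 100 × cells in doublets / labelled astrocytes scored for each mouse. Keep P21, since it reveals the persistent fraction.
4. Give separate pups EdU either 24 or 48 hours before fixation at P4 and P7, and add a P21 group for your map. Map the EdU-positive percentage using the same delay at every age.
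5. Measure distances between EdU-positive sisters at P4 and P7. The longer delay should give wider gaps, while P7 gaps should be distinctly smaller, averaging under one astrocyte territory diameter.
6. Stain sections for Ki67. Some doublets will probably be negative even in the first week, though that cannot tell you when they formed.
7. Overlay the depth distributions. They should agree if doublets are newborn, but expect doublets across the cortical thickness and EdU-positive pairs mostly in upper layers.

Present the light-sheet map as showing how sisters are arranged. The 20% expectation rests on limited evidence and shifts with the cutoff, and stalling is inferred from fixed tissue, so let steps 5 to 7 test the interpretation in your material.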